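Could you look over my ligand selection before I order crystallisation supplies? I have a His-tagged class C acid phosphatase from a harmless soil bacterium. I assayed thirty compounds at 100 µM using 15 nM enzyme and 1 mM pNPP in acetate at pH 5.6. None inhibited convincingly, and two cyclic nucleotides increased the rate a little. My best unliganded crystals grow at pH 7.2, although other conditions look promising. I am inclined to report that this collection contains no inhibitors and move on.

A report of "no inhibitors" would stretch a result at one pH into a verdict on the compounds. Ligands that do little or stimulate near the activity optimum can inhibit under mildly alkaline conditions. Reversal is sparsely documented and unexplained, so test it directly.

First, assay all thirty at pH 5.6, at pH 8 in Tris, and at your crystals' pH of 7.2. This matters more than any other change. Keep the additives identical, and give slow reactions more time or enzyme within the linear range.

Stop 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm and subtract enzyme-free blanks. Divide each rate by the vehicle rate from the matching buffer. Retain every reproducible inhibitor, noting the pH where it works.

Next, run dose series of both cyclic nucleotides across the three conditions. Check tag-free protein and its size-exclusion profile too, because a tag can alter assembly and ligand response.

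Finally, confirm hits by varying substrate and inhibitor, and favour their inhibitory pH for crystallisation, although inhibition does not guarantee crystals.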